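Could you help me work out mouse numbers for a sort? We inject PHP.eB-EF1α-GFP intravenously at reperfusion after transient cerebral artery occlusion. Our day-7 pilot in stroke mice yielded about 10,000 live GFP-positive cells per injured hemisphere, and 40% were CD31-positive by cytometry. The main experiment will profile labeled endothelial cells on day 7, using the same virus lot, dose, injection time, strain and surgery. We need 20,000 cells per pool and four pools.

Size the pools directly from your pilot. Animals per pool equals the cells required divided by the product of GFP-positive cells recovered per animal and the target fraction. That gives 20,000 / (10,000 × 0.40), or five mice per pool, and twenty mice for four pools.

A GFP pilot can mislead when it stands in for a vector carrying a therapeutic cargo, or when healthy animals stand in for injured ones. Both cargo and injury can change which cells are labeled. Your main experiment uses the very vector you piloted, in the same injury and on the same schedule, so neither substitution occurs and you need no further pilot.

Proceed as follows.

1. Add spare animals according to your usual surgical losses and exclusions. If pilot yields varied widely, calculate from the lower end of the range.
2. Assign mice to pools in advance, and keep surgery and injection as they were in the pilot.
3. On day 7, dissect the same region and use the same dissociation protocol, since your recovery estimate depends on both.
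4. Gate on live single cells, then collect those positive for both GFP and CD31. Set the boundaries with uninjected stroke tissue and a control lacking the CD31 antibody.
5. Check the yield and purity of the first pool, and adjust the number of mice in later pools if recovery falls short.
6. Process all pools alike, and treat each pool as one biological replicate.

When you report the profiles, describe them as GFP-labeled endothelial cells from the injured hemisphere at day 7. That is the population your pilot measured and the one you set out to study.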